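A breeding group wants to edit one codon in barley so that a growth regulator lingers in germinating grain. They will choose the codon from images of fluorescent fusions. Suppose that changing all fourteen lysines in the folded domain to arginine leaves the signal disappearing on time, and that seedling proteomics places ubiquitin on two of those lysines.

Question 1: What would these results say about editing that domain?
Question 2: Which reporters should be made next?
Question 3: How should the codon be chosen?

Answer 1: Fourteen residues change together here, whereas the edit changes one, so the domain remains a candidate. Large folded-domain blocks hide a stabilizing single substitution in histone H1.1 in Arabidopsis female spore mother cells. Treat that as possible, though unconfirmed, in barley.

Answer 2: Change each of the two ubiquitinated lysines to arginine separately. Score both reporters blind against wild type in several independent lines.

Answer 3: Look at the stage when wild type has gone, and edit the codon whose single substitution keeps the signal present across lines.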